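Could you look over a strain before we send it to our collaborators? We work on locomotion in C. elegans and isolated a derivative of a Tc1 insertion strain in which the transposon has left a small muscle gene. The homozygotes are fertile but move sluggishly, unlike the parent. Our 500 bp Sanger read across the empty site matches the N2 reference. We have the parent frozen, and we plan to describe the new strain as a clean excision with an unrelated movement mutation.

I would hold that description, because most of the gene is still unread. In flies, P-element excision lines can have an intact site and an indel of a few bases 1 to 2 kb away. That evidence is thin and may not carry over to Tc1, but you can test your strain directly.

1. Thaw the parent and prepare DNA from it, the sluggish homozygotes and your background strain. N2 sequence alone cannot distinguish new mutations from strain differences.
2. Cover the promoter, the complete gene and at least 2 kb on both sides of the site with overlapping PCRs.
3. Sequence them all, since tiny indels give ordinary-looking bands. Verify each difference from the parent in a fresh reaction, whether or not it is coding.
4. Score movement over a deficiency for the region and over an independent allele.

Complementation would support your unrelated mutation. Failure to complement points back to this locus, so try rescue with the wild-type gene, and read further outward if you have found no change. Rescue would identify the gene without proving that a particular indel is responsible.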